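Handout: Choosing conditions for a comparison

Pass yeast extract through a desalting column, and creatine phosphate fuels its protein synthesis better than fructose bisphosphate does. Skip the column, and the order can flip. The column probably removes small molecules that only the second fuel depends on.

Similarly, adding calcium to the diluent boosts platelet clumping triggered by the peptide TRAP in rested, citrated blood, yet appears to weaken it in freshly drawn blood. The reason is unknown. What connects these cases is that a handling step, identical for both competitors, helps to pick the winner.

Exercise

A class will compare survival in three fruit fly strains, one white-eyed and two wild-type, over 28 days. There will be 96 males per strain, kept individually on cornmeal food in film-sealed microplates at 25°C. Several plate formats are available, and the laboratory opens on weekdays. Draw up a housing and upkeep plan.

Solution

Here too, unlike competitors receive identical handling, which can push some outside their working range while sparing others. The strains correspond to the fuels or diluents, and time between fresh plates corresponds to desalting or resting. An unsuitable interval would shorten some strains' lives, and the class would blame their rate of ageing.

The analogy cannot say which interval is unsuitable. Experience with flies, so far limited to males of a few strains, shows that weekly changes suit some and fail others. Droplets forming in the wells are the probable killer, rather than dried food. Roomier wells offer no benefit and may harm older flies, but changing plates every 2–3 days improves survival.

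Choose 96-well plates with about 170 µL of food per well, and allow it to cool and surface-dry before sealing. Transfer every strain by aspirator on Mondays, Wednesdays and Fridays. Keep plate temperature even, and at each transfer record droplets and any wet or stuck flies.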